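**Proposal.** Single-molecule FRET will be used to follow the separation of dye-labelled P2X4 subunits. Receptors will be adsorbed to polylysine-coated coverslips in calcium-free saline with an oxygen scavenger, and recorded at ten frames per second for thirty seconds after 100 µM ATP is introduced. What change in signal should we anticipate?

**Review.** The readout depends on internal motion in a molecule bound directly to a sticky layer. Such layers can immobilise more than intended, and their charge may withhold ligand.

Separating subunits should lower FRET, but here the traces might stay flat and be mistaken for poor dye placement. In AFM, P2X4 on poly-D-lysine requires minutes and 1 mM ATP, probably through such interference, while on KCl-treated bare mica it responds to uncaged ATP in seconds. Whether coated glass behaves similarly needs checking.

Dynamics are best recorded with the gentlest workable attachment. Compare the coated coverslips with receptors in a supported bilayer, matching pH, dose and delivery. A faster response in the bilayer would implicate the mounting. In that case keep the bilayer, track any spots that move, and recover precision by averaging traces synchronised to ATP arrival.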